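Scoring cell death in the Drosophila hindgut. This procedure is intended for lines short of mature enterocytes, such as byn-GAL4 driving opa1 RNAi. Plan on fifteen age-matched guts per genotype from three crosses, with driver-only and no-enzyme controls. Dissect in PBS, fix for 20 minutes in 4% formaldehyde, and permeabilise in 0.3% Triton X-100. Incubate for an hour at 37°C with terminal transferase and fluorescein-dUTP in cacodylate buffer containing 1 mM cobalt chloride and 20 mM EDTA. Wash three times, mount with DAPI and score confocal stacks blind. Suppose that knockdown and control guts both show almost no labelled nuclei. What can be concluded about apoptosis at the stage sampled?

Let's start with what has to happen for a nucleus to light up. Terminal transferase must add fluorescein-dUTP to the free 3′ ends of broken DNA, and it needs a divalent metal to do so. Here that metal is cobalt at 1 mM, but we also have 20 mM EDTA in the same buffer. EDTA binds cobalt very tightly, one to one, so a twentyfold excess leaves essentially none free, with plenty of chelator left for any magnesium from the tissue. This is the sort of addition we would use to stop the reaction, and we should expect almost no labelling however many cells are dying.

Would our controls warn us? The no-enzyme guts should be dark anyway, and the driver-only guts may well have little death, so darkness there looks normal too. Nothing in the design shows that the reaction can work.

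We might also wonder whether the hindgut itself hides dying cells, because its cuticular lining could restrict reagent entry. That would have to exclude the enzyme from nearly the whole epithelium. The cuticle is on the luminal side, though, and detergent gives us access from the basal side, so a complete block is unlikely. The chelation is enough to explain the blank result.

So we can conclude nothing about apoptosis at this stage, in either genotype. We should repeat the labelling with cobalt and without EDTA, keeping EDTA for a stop wash afterwards. Alongside it, we need DNase I-treated hindguts to confirm enzyme activity and access, and ideally guts with death induced by brief reaper or hid expression. Cleaved Dcp-1 staining would give us an independent check. If those controls label and the knockdown stays dark, we can say that there is little apoptosis at the stage sampled, although earlier death could still explain the missing enterocytes.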